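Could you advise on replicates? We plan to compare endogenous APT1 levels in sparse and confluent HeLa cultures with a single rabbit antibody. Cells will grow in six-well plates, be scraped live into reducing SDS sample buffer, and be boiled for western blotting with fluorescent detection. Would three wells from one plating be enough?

You're inferring amount from one antibody's binding, which undercounts whenever folding, partners or crosslinks cover its site. That is probably why endogenous APT1 can be invisible in fixed cells. There, swapping permeabilization for 5% SDS in Tris-EDTA at pH 9.0 (30 minutes, then 5 minutes at 95°C) can expose a mainly mitochondrial pool, whereas fluorescent tags seem to send it to the Golgi and plasma membrane. Experience varies between labs, so anyone imaging it should check against depleted cells.

Such masking needs structure that survives until the antibody arrives. Your samples are never crosslinked, and boiling in reducing SDS unfolds the protein and separates it from its partners.

Blot as usual. Wells from one plating are technical replicates, so start with at least three independent platings. Run each pair on one gel, stay within the linear range and normalize to total protein.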